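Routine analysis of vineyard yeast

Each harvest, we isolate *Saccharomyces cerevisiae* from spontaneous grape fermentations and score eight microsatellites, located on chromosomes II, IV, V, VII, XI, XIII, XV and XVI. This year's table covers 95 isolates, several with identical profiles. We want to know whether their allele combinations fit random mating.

1. Keep all eight markers. Pruning to one per group is needed when markers overlap or adjoin, as MD1/MD11 and MD6/MD10 overlap in *Lecanosticta acicola*, because linkage inflates the association index r̄d even under random mating. Ours occupy eight different chromosomes, so that cause is absent.
2. Define genotypes, check that their accumulation curve plateaus, and clone-correct, so that repeated strains count once.
3. Run poppr's `ia` with 999 permutations on both datasets. Interpret the corrected result as usual, since overlap cannot explain any association here.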